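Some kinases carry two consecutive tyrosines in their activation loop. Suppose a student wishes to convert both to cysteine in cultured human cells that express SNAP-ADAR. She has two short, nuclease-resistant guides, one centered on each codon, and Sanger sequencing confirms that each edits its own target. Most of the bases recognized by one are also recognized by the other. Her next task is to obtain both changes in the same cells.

Most people would stagger the guides or design one for both codons, expecting competition. That effort is probably unnecessary, because these guides seem to edit and move on, freeing the site. She should first co-transfect them in a single mix, each at its validated dose.

Since supporting evidence is limited, she should also pair each with a distant, enzyme-recruiting guide at equal total dose and compare yields, calculated from peak heights as G/(A+G). Staggering or redesign becomes worthwhile only if editing suffers specifically with the overlapping partner.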